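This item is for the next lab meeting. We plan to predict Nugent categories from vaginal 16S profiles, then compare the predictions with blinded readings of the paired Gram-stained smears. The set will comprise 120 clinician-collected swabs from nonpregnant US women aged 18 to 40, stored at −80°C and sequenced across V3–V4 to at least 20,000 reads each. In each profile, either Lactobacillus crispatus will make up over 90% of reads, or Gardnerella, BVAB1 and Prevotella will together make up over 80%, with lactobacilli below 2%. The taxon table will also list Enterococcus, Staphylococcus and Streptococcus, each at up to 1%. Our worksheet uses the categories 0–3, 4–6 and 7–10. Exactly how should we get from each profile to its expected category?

We have two sharply separated kinds of profile, so the natural move is a two-way lookup. What could break it is that Nugent scoring counts cell shapes per field, whereas sequencing gives proportions of DNA.

The usual troublemaker is Lactobacillus iners, which can stain variably and resemble Gardnerella. But our first group is dominated by L. crispatus, with its large Gram-positive rods, and our second has under 2% lactobacilli of any kind. BVAB1 could be read as Mobiluncus because it is curved, but that adds points to a smear we already expect to score high. Enterococcus, Staphylococcus and Streptococcus are Gram-positive cocci, which are not scored.

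Could sequencing distort the picture? Extraction, primers and 16S copy number all shift proportions, but are unlikely to turn one of these extremes into the other. Storage at −80°C and 20,000 reads are ample for identifying the dominant taxa.

Does density matter? Abundant lactobacilli score 0, so even with 2 points for small rods and none for curved rods, we get 0 + 2 + 0 = 2. Absent lactobacilli with abundant small rods give 4 + 4 = 8, before any curved rods. A sparse smear could lose enough lactobacilli to drift upward, and a crowded one could show enough residual lactobacilli to drift downward. That could produce occasional intermediate readings, but our proportions cannot tell us which swabs those would be, and the blinded comparison will reveal them.

So we should assign 0–3 to every profile with over 90% L. crispatus, and 7–10 to every profile in which Gardnerella, BVAB1 and Prevotella together exceed 80% and lactobacilli are below 2%. We make no adjustment for the cocci and predict 4–6 for none, while keeping that column for the smear readings. We can be confident of agreement for the large majority of the 120 pairs, though probably not every one.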